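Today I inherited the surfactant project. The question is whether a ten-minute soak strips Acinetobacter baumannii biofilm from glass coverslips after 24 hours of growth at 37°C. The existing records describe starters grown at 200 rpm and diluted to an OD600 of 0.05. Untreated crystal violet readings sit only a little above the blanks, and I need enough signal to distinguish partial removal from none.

First, I must take the starter off the shaker. Cells grown statically lay down much more biofilm on glass by 24 hours, and dilution to a common OD does not erase that difference. I will put a fresh colony in low-salt LB, leave it still for about 24 hours at 37°C, then mix and promptly dilute to 0.05. Soaked and control coverslips will share these starters. I cannot predict the gain for our strain, so I will check three independent cultures against equally old shaken ones before considering longer incubation.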